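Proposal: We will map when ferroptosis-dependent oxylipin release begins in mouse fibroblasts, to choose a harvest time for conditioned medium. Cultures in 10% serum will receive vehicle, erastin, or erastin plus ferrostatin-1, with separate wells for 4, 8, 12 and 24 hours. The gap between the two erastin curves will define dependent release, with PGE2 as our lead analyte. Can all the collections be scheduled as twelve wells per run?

Review: Repeated sampling might be expected to deplete the medium, but your separate wells dispose of that. My concern is defining a process as the gap that an inhibitor opens. Inhibitors often reach related chemistry, whose effects then enter the result under the wrong name. Bafilomycin, given to stop digestion in lysosomes, probably also stalls exit from the Golgi, and so can misrepresent where a protein normally goes.

Ferrostatin-1 can suppress the prostaglandin release of healthy fibroblasts. Your curves could therefore separate before ferroptosis contributes anything, and you would harvest too early.

Please schedule twenty wells per run, adding ferrostatin-1 alone and cell-free medium at every time. Overlap between co-treatment and vehicle will not establish rescue. Compare erastin over vehicle with co-treatment over ferrostatin-1 alone, and choose a time when the latter ratio is near one and clearly the smaller. At that time, erastin cultures must also exceed cell-free medium, or you may be collecting oxylipins that dying cells have merely ceased to take up.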